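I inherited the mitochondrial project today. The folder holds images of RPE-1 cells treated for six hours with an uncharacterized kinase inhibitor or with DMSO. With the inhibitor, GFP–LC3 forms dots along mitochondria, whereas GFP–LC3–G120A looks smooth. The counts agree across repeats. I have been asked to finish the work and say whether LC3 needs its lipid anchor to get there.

What else is in those smooth cells? They contain endogenous lipidated LC3, which might beat the mutant to the mitochondria. That explanation is untested, but more repeats cannot exclude it. I need each reporter separately in ATG5 knockouts, blotted to confirm that LC3-II is gone, alongside parental cells. I will subtract each combination's own DMSO count. If the inhibitor brings both reporters to knockout mitochondria, the anchor is dispensable despite these images. If it brings neither, with the mitochondria still present, dependence is supported. Until then, I will call the question unresolved.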